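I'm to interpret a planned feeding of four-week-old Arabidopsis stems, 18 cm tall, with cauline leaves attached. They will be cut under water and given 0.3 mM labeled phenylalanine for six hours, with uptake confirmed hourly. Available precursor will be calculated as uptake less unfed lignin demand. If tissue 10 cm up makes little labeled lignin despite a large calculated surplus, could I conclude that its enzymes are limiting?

Air-blocked xylem is the obvious worry, but underwater cutting and hourly uptake checks cover that.

What bothers me is that the surplus is a leftover to which we've attached a name. Anything else contributing to such a number gets counted as the thing I care about. I'm reminded of a mouse transgene that looks widely expressed in the thymus, possibly because PCR counts RNA from the noncoding strand along with the real message.

My "available precursor" would likewise include label in the base, in leaves and in any extra lignin. It could exceed the upper free pool a hundredfold, and I'd blame enzymes in tissue that had hardly received any label.

In these stems I should expect around 70 nmol/g of free label in the basal 2 cm and only about 4 above, with native phenylalanine level throughout. The base is probably taking it from the xylem, and since feeding appears to stimulate lignification, unfed demand is too little to subtract. So I couldn't draw that conclusion. I'll ask for a pilot on rinsed, successive 2 cm segments, with standards spanning 0.2 to 100 nmol/g, and follow both pool size and labeled fraction over time before interpreting lignin at any height.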